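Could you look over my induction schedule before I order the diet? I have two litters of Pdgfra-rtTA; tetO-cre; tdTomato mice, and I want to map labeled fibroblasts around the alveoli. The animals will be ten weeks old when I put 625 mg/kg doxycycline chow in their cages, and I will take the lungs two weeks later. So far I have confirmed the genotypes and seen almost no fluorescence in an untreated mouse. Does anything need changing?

Your schedule can stay as it is. Chow becomes a concern in newborns, who receive the drug secondhand through milk and probably get too little, so they are given their own injection at birth. At ten weeks, your mice will eat the medicated pellets themselves, and injections are unnecessary. Order the diet, make it their only food for the two weeks, and check that they are eating it. When you collect the lungs, score the percentage of PDGFRα-positive cells expressing tdTomato alongside untreated controls, as you normally would.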